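Dear student,

When two users depend on one fixed supply, adding more of one can starve the other. In developing fly wings, an overexpressed, permanently active receptor lowers a signal that it raises in cultured cells. It probably takes a shared partner away from the native receptor that was already producing the signal. Keep that in mind as we turn to your plan.

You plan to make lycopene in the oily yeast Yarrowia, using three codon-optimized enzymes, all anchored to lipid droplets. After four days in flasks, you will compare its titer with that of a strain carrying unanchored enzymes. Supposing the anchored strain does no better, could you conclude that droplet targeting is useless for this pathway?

Your three fusions need the same surface, much as those receptors need the same partner. Two unhelpful fusions might displace a valuable one, and you would discard a method that works.

In baker's yeast, co-anchoring can give far less than the best single anchor, probably through crowding. Other labs see no penalty, so in Yarrowia this is a suspicion to test. Anchor only the desaturase first, since its substrate, phytoene, is the most hydrophobic. Try it facing inward and facing the cytosol, and confirm its location by microscopy. Next try the first enzyme alone, facing the cytosol. Then grow your triple strain, and any pairing of helpful fusions, beside the best single fusion.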